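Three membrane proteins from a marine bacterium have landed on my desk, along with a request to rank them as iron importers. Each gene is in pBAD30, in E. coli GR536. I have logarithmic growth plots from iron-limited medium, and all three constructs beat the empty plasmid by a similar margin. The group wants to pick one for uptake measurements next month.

Before ranking anything, I should ask what these constructs share. Each interrupts the cloning site. GR536 harbours ϕ80, and intact pBAD30 promotes lysis by that prophage, so interruption alone could explain all three winners.

I need untransformed GR536 and an inactive-insert strain on the next plate, in both iron-limited and replete medium. I'll collect ten readings an hour and examine the stretch below OD600 0.25 on a linear scale, since log plots can disguise a brief collapse. If the empty plasmid is the sole laggard, the existing margins probably say nothing about iron.

I'll also titre cleared supernatants taken around the stall. Plaques on a sensitive strain, with none on its ΔfhuA partner, would fit ϕ80. I can't use those titres to correct the old densities, so a faulty baseline means rerunning.

For that run I'd use the inactive insert as my reference and remove the host's resistance cassettes with FLP, which also lessens lysis. The prophage stays, so the reference must still match plasmid-free cells. Only candidates that outgrow both specifically under iron limitation go forward.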